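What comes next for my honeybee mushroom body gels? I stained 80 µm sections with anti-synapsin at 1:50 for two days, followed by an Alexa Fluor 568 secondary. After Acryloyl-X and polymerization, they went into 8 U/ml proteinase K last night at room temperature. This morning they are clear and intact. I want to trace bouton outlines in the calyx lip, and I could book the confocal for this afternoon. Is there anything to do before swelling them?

Repeat both antibody incubations before you expand, and book the confocal at least four days later. Gelation and digestion cost fluorescence, and swelling dilutes the rest a few dozen times. Despite the proteinase K, fresh antibodies can still bind and substantially brighten the boutons.

Rinse out the protease with PBS, then give anti-synapsin at 1:50 for two days at 4 °C. Wash, give secondary at 1:250 for two more cold days, wash, and swell in water. The evidence is qualitative, so keep one gel stained only once to judge the gain.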